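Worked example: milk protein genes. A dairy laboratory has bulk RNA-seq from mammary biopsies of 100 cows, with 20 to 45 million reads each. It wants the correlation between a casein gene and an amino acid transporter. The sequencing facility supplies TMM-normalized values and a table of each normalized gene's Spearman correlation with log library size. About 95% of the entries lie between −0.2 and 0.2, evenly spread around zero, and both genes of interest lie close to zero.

Global scaling misleads when counts fail to grow in proportion to library size. The normalized genes then retain depth trends, which can inflate or conceal their correlations and require gene-specific correction.

Here the facility's table settles the matter. With 100 samples, chance alone puts about 95% of coefficients within ±2/√100, or ±0.2. The table matches that expectation, and neither target gene follows depth. Ordinary scaling is therefore adequate. Plot the two genes' log TMM values against each other, and report their correlation and its confidence interval without further adjustment.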